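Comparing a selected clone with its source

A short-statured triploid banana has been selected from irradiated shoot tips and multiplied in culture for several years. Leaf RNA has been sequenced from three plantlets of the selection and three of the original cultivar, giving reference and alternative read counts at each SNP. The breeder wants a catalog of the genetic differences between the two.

Such plantlets descend from multicellular shoot tips, whose mutant lineages sort unevenly during subculture. Each may inherit a different deletion or a mixture. Requiring replicate agreement can therefore erase even the line's commonest deletion. Pooling also misleads: equal deleted and intact samples give an allele fraction near 1/6, which looks heterozygous.

Select sites heterozygous in every parental replicate, with depth above 10 and more than five reads per allele. Compare each derived plantlet separately with this baseline, plotting losses at well-covered sites along chromosomes. Seek runs across neighboring genes, even short ones, exceeding the background between parental samples. Within a one-copy deletion, surviving heterozygous sites approach 1/2. If a proportion f of cells carries it, an allele unique to that copy falls to roughly (1−f)/(3−f). Retain partial and sample-specific losses.

Sequence two sites per region in genomic DNA to exclude allele-specific expression, testing dozens of plants, several organs and parental controls. Confirm copy number by digital PCR. Reserve agreement among all replicates for point markers, which must also be absent from related cultivars.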